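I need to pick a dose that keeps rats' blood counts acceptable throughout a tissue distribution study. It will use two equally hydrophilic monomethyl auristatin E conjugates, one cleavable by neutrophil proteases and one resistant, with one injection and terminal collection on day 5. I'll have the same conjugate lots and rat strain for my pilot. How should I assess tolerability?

Batch variation would be the usual worry, but the lots are identical. What gives me pause is that brief observation can pass off slow harm as no harm. Early marrow suppression apparently follows hydrophobicity, while cleavage injury probably accrues, so testing cleavage would take four weekly doses and readings on days 22 to 29.

That only misleads me if my conclusion reaches beyond the period observed. These animals get no second dose, and none continues past day 5. The cleavable conjugate might well be worse over a month without changing my choice.

I'll run the ordinary single-injection pilot against vehicle, count neutrophils and reticulocytes on day 5, and choose a dose acceptable for both conjugates.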